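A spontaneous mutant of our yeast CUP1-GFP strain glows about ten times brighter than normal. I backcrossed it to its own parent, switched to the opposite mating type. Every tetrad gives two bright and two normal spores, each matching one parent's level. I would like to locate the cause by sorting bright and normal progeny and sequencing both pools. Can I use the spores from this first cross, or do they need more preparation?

Use them as they are. Further unselected mating and sporulation helps when divergent parents carry many linked alleles whose opposing effects mask each other. Even there, reports are mixed, and you should test it against a single cross.

Your nearly identical parents and clean 2:2 segregation point to one large locus, with nothing masking it. Sort the two classes once, sequence them, and look for a mutation near 100% in the bright pool and near zero in the other. Confirm it by recreating that mutation in the parent.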